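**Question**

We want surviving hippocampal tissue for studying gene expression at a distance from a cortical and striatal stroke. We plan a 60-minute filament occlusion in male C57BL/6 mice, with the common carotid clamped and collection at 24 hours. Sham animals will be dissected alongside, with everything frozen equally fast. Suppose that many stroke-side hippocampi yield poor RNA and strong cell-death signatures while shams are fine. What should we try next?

**Best answer**

Most people would suspect slow dissection, but identically handled shams would suffer from that too.

Think instead about the clamp, which sits upstream of both your target and the tissue you hope to spare. Interfering with a common support knocks out more than intended, and the extra damage gets the wrong explanation. In one bacterial kinase, replacing tyrosines to prevent phosphorylation probably breaks a subunit contact as well, reversing the apparent result.

In about half of C57BL/6 mice, the posterior cerebral artery relies on the carotid. Clamping can infarct the hippocampus and thalamus, roughly doubling the lesion, so your "remote response" might be a second stroke.

Stain posterior sections from a few animals first, as this doesn't turn up uniformly in other labs and cortical Doppler cannot exclude it. Then drop the clamp and insert through the external carotid stump, leaving the common and internal carotids flowing. Tie the pterygopalatine artery until withdrawal to limit collaterals, and use a coating of about 1.5 mm, because longer ones can plug the posterior artery's origin. Confirm that flow falls by over 80% and that the hippocampus is free of infarction before sequencing.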